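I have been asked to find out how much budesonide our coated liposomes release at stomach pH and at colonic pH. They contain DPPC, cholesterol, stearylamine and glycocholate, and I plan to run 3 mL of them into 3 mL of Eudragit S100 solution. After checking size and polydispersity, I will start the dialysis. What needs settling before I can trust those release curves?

Release can depend on particle size, so I need a uniform preparation first. These cationic liposomes end up smaller and less polydisperse when they enter the anionic polymer quickly. My instinct would be to compare a few gentle drip rates, but those all give much the same result and would falsely reassure me. If clumping persists, I will try polymer concentrations on both sides of my starting value, since a shortage causes aggregation but extra doesn't always help. I will deliver the 3 mL in 12 seconds, or 250 µL/s, into vigorously stirred excess S100.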